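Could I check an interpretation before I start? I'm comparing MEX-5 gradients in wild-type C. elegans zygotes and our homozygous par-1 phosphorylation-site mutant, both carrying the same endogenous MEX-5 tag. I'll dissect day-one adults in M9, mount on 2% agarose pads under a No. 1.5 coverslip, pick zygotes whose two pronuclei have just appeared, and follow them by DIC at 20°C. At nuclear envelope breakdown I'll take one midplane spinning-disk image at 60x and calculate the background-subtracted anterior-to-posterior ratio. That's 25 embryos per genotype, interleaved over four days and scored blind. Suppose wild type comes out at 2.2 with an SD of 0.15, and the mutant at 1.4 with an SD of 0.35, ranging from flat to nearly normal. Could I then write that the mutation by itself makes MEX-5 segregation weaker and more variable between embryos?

Your difference of 0.8 has a standard error of about 0.08, and the variance is over five times larger in the mutant, so sampling noise isn't my worry. The shared tag, interleaving and blinding cover most measurement differences. Could timing do it? The gradient typically forms over several minutes and is near its plateau by nuclear envelope breakdown, so a staging error of half a minute is unlikely to turn nearly normal into flat.

Those comparisons leave out anything both genotypes experience but only the mutant responds to. An agarose pad and coverslip typically squeeze an embryo about 30 µm thick to roughly 20 to 25 µm, by an amount that varies between mounts. Optically, that should not erase a twofold ratio. But it is a deformation of around 15 to 35% that alters cortical geometry and flow, and because you mount before or around pronuclear appearance, it acts throughout polarization.

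Wild type tolerates this, but polarity is buffered by overlapping feedbacks, and your PAR-1 mutation may remove one. Tight wild-type values therefore can't show that the mutant is indifferent to compression. Its excess SD is about 0.32, which you would get if half the embryos sat near 1.1 and half near 1.7 according to how hard they were squeezed. Both values fall within your range, and nothing you record excludes that. Intrinsically variable polarity is equally compatible with the numbers, so this is a risk, but it bears directly on the words "by itself".

I'd be confident writing that segregation is weaker and more variable in mutants mounted on agarose pads, but not yet the stronger claim. Add an interleaved set of both genotypes mounted without compression, using spacers thicker than the embryo, and write your sentence if the lower mean and wider spread persist there.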